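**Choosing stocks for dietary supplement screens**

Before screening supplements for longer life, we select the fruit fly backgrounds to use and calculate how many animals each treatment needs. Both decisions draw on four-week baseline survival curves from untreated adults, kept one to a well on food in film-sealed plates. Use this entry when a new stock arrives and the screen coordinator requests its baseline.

1. **Give all stocks new plates every 2–3 days.** This matters most. Although the food would last a week, condensation builds up and appears to kill susceptible stocks. Those losses would distort both stock selection and sample sizes. Allow for about eleven transfers.
2. **Keep to 96-well plates.** Larger wells fail to protect flies and may disadvantage older ones.
3. **Add about 170 µL of food per well and let it cool and surface-dry.** Sealing warm food traps extra moisture.
4. **Aspirate through cross-cuts in the film, preserving positions.** This avoids repeated anesthesia and keeps identities clear.
5. **Circulate air and light plates evenly.** Temperature differences could promote droplets.
6. **Log droplets and wet or stuck dead flies.** Water is the likely culprit, but the evidence is limited.
7. **Run vials in parallel.** Even frequently changed plates may shorten life.
8. **Approve longer intervals only after a full-length pilot of each stock and sex against the 2–3 day schedule.** One tolerant stock cannot vouch for another, so the least tolerant determines the schedule for the entire screen.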